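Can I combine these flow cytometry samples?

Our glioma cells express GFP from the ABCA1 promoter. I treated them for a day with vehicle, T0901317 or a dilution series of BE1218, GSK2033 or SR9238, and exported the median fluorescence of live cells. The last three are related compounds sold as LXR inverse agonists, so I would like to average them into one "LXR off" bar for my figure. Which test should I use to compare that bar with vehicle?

Best answer: Don't average yet, because neither the label nor the shared scaffold fixes direction. BE1218 can partially activate an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, so pooling could cancel real effects. That evidence is limited, so let your cells decide.

Convert each median to 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. At your working dose, pool only compounds that move the same way beyond replicate error. Recruitment of the coactivator SRC1 to LXRβ would support an activator call, but your GFP response sets the group.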